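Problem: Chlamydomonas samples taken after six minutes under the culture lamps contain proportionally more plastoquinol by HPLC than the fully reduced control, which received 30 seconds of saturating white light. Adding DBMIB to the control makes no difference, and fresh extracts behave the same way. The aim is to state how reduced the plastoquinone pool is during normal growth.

Report the reduced fraction of total plastoquinone first: F = untreated plastoquinol signal divided by the signal from an equal aliquot reduced with 5 mM NaBH₄. Your control is not a ceiling. DBMIB agreement supports saturation of only the rapidly accessible pool, and minutes of moderate light can reduce more, probably through exchange with stored plastoquinone. Give both reference fractions, then present 100 × (F − F_ox)/(F_red − F_ox) as an index, keeping values above 100%. Exchange is only inferred, so follow F and total plastoquinone per cell over time.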